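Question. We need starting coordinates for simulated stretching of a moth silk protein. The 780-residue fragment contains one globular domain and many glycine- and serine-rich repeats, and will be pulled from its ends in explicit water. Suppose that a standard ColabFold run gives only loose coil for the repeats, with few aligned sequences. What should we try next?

Model answer. The apparent shortage of relatives rests on one search of a compositionally biased sequence. Searches can miss such relatives even when databases hold plenty, probably because they suppress matches that look accidental. Structure prediction then has little to work with.

Our coil may reflect that shortage, and pulling on it would leave out any resistance that a fold provides.

Change the search before giving up on the repeats. Default MMseqs2 can leave them almost bare where Jackhmmer recovers far more, although the evidence is limited. Merge Jackhmmer hits from UniRef90, small BFD and MGnify, and compare per-residue depth between the searches. If it rises across the repeats, predict five models with eight ensemble passes and relax them with Amber. Use any recurring topology as a provisional starting structure, without trusting its atomic details.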